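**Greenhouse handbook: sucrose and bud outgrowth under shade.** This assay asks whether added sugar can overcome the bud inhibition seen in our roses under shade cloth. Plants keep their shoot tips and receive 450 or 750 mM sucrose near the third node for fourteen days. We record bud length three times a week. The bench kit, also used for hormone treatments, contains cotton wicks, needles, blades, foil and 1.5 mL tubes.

Bud measurements reflect the sugar that enters the plant, which may be less than the tube supplies. From 300 mM upward, sugar can crystallize along even a protected wick, so use the leaf rachis (central stalk) for this assay.

1. Prepare sucrose at 154 or 257 g/L. Do not dilute it to suit a wick, because that changes the question.
2. Secure a full tube beside the third node's leaf, so that sugar enters near the bud.
3. Cut away all leaflets but the innermost two and immerse the fresh rachis tip without delay, to limit air entry.
4. Refill regularly, since an exposed tip cannot take up solution.
5. On day seven, cut back 0.5 cm and reimmerse, to renew the absorbing surface.
6. Weigh tubes alongside an evaporation blank and recut early if uptake stalls. Delivery beyond about day eight remains unverified.
7. Feed mannitol the same way at equal osmolarity, to account for wounding and osmotic effects.
8. Give separate plants 50–500 µM benzylaminopurine by wick, to confirm that shaded buds can grow.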